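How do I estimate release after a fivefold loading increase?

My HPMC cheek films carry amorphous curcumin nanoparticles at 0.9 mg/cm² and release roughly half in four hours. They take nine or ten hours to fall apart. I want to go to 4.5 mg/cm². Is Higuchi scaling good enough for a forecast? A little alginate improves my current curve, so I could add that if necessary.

Higuchi scaling could overshoot badly, and even today's released mass is no floor. Budget for only a few percent coming out. The suspected reason is that dissolved curcumin accumulates inside the slow-eroding gel and precipitates.

Cast the 4.5 film now and compare its cumulative mg/cm² with a 0.9 control, since little is known about where the drop begins. If it gives less, replace HPMC with something that disintegrates earlier, such as hydroxypropyl or pregelatinized starch, and retest. Don't expect alginate's benefit to survive at high loading, or another plasticizer to fix things.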